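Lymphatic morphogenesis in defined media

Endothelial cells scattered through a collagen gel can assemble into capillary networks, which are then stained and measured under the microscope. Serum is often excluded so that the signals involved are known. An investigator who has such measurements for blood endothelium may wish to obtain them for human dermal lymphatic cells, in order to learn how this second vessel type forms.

The medium does not transfer directly. IL-3, SCF, SDF-1α, FGF-2 and insulin sustain blood endothelial tubes, whereas lymphatic cells respond chiefly with cords that apparently disassemble instead of maturing. The remedy is to oppose regression from the moment the gel has set.

Cells are cast at 2 million/mL in 2.5 mg/mL collagen I. Thirty minutes later they receive Medium 199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and 40 ng/mL of each remaining factor. Crucially, this first feed also carries 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin. The first two increase cyclic AMP, while the others inhibit p38 and HDAC6, respectively. All components are replenished at 48 hours, and gels are fixed at 72. Branched, hollow networks emerge over this interval without VEGF-C or phorbol ester.

The mechanism is unproven, and the support consists mostly of images from one laboratory. Each experiment should therefore include a factors-only control, with lumens verified in confocal cross-sections of CD31-stained gels.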